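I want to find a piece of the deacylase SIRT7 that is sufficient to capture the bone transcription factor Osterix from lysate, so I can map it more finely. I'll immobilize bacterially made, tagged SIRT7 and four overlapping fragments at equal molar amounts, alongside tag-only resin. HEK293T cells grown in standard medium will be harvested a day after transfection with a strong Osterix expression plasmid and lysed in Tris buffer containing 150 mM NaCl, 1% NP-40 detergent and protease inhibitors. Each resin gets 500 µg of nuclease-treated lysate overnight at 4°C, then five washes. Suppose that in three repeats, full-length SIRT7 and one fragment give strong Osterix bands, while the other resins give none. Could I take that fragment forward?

Because SIRT7 is an enzyme, one question is whether it needs an acylated partner or NAD+ to hold on. Your lysis buffer contains no deacylase inhibitors or added cofactor, and bacterially made SIRT7 lacks mammalian modifications. Those conditions might have explained an empty pull-down, but strong bands with both the full-length protein and a fragment would show that whatever capture requires is already present.

Nonspecific binding deserves a look too. SIRT7 has basic regions and Osterix is a zinc finger protein, so nucleic acid could tether them together, but your nuclease treatment makes that unlikely. Abundant Osterix and an overnight incubation could also favor sticking or precipitation. Yet Osterix that simply settled onto beads or bound the tag would appear on the tag-only resin, and general stickiness toward protein should show up on other fragments at equal molar loading. Getting nothing on those four resins in three repeats, after five washes, argues that capture depends on something in the positive fragment.

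Another lysate protein could bridge the two, and strong expression could reveal an interaction that is scarce in bone cells. Those possibilities would matter if you were claiming direct contact or binding at natural concentrations. You are asking only for a piece sufficient to capture Osterix from lysate, and that holds in either case. Similarly, a negative fragment might be misfolded or might split a second binding site, particularly where a boundary cuts through the catalytic fold. That could conceal another region that binds, but it cannot take away the activity of the one you found.

You could take that fragment forward with good confidence. The result would show that it is sufficient to capture Osterix under your conditions, which is exactly the starting point that finer mapping needs, so proceed as planned.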